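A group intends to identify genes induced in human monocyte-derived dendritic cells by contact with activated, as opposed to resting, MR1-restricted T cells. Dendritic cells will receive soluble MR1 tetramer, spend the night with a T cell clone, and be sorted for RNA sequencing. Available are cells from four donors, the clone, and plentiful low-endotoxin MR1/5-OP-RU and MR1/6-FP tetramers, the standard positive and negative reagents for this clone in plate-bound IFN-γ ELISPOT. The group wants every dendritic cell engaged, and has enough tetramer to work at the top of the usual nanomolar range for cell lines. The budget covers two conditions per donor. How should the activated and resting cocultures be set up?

In a plate-bound ELISPOT, the clone sees immobilized tetramer and has no antigen-presenting cell to attack. Overnight with dendritic cells, both of those things change. The cells can take up soluble tetramer, and ligand released from it may be presented on their own MR1. MR1-restricted clones are commonly cytotoxic, so loading every dendritic cell heavily could make every one a target. You would then sequence the survivors, perhaps the least engaged cells, and mistake selection or injury for induction.

The negative reagent also needs to earn its label in this format. Although 6-FP is normally nonstimulatory, silence on a plate does not guarantee silence at a high dose alongside strongly costimulatory cells. Even modest activation in that arm would shrink the differences you want, and two sequencing conditions leave no third arm to expose it.

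Endotoxin worries me less, since both preparations are low in it. Using tetramer in both arms also matches the protein and streptavidin load, which an untreated control would not. Four donors are reasonable for finding large, consistent effects if analyzed as pairs. What remains uncertain is the dose, and a range established on cell lines cannot settle that for cells so efficient at uptake.

I would therefore run one small overnight titration by flow cytometry before sequencing. Pulse dendritic cells with each tetramer, from the proposed concentration down through the picomolar range, wash, and add the clone at a low ratio, including a coculture without tetramer as the baseline. Read T cell CD69 and CD137 alongside absolute counts of live dendritic cells. Choose the lowest dose at which 5-OP-RU clearly activates, 6-FP stays at baseline, and dendritic cell recovery is comparable. If every activating dose causes substantial killing, shorten the coculture until recovery holds. If 6-FP stimulates at all useful doses, make the resting arm tetramer-free.

Otherwise, sequence sorted live dendritic cells from 5-OP-RU and 6-FP cocultures at that matched dose, even if some cells go unengaged.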